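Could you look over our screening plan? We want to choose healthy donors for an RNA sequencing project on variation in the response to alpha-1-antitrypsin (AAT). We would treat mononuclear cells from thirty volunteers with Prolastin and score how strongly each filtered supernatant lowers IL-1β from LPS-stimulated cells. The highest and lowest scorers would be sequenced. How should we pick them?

Change the AAT before ranking anyone. Prolastin filtrates give no detectable suppression, so your extremes could be pure noise. The same applies to recombinant AAT, affinity-purified AAT and oxidized Zemaira. Native Zemaira gives a reduction of about a quarter to a half. That may well reflect free Cys232, but other oxidation-sensitive features could explain it, so accept a substitute only after a pilot beside Zemaira, whatever its thiol content.

Reserve one Zemaira lot and confirm it in several donors, since consistency between lots is not established. Exchange it into PBS and exclude oxidants. Treat cells at 4 mg/ml for 30 minutes in serum-free RPMI, filter at 3 kDa, and apply the filtrate to a common batch of recipient cells with 1 µg/ml LPS for six hours. Check that filtrate from AAT without cells is inactive.

Score each volunteer as 1 − (IL-1β with their Zemaira filtrate / IL-1β with their PBS filtrate). Repeat the extremes on a second blood draw, and sequence only those whose ranking holds.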